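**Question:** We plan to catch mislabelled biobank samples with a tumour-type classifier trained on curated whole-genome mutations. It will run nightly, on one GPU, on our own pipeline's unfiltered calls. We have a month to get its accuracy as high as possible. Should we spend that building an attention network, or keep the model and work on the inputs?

**Best answer:** Your model learned from cleaned data and will be reading everything another process emits. Errors from a single process needn't be scattered. One that repeats in every sample probably pulls predictions the same way, while random errors leave the pattern recognisable.

Here the repeating error would be a false substitution tied to one sequence context. It could make correctly labelled samples look swapped, and if you took it for general noise, you could lose the month to rebuilding. Attention networks, count-based networks and random forests all suffer on unfiltered calls.

So work on the inputs. One artefact, such as a false substitution in guanine repeats, can account for about four-fifths of the accuracy lost, though that figure has a narrow basis. Score tumours of known type with and without filtering, keeping the model fixed. Compare the 96-class spectra of failed, passing and training calls within each tumour type, and look for a class inflated across unrelated types. Remove that candidate alone, using repeat context to spare real mutations, then rescore and confirm on held-out tumours. Since recovery is only partial, put full filtering ahead of the nightly run.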